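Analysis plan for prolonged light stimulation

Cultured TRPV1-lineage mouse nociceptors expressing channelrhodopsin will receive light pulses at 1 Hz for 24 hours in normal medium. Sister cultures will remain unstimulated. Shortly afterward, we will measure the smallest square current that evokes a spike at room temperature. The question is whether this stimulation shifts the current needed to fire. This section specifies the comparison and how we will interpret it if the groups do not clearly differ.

Compare step rheobase as usual, and report the absence of a clear difference as no detectable change in that threshold.

Such a result would deserve more suspicion after a day in 30 mM KCl. That treatment raises the ramp current needed by small mouse sensory neurons while generally producing no evident shift in step rheobase. Our treatment, however, is a day of 1 Hz optogenetic stimulation in TRPV1-lineage cells, which changes neither ramp nor step rheobase. There is therefore no hidden rise in ramp threshold for the steps to overlook.

Rheobase will be the first amplitude to evoke a spike in a series of 1 s steps, delivered from −60 mV in 10 pA increments. Identical recording quality criteria will apply to both groups. We will estimate the group difference, accounting for cells that share a preparation, and give its confidence interval to show what size of shift remains compatible with the data.

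If that interval includes zero, we will report no detectable change in rheobase and schedule no additional recordings.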